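A cell biologist would naturally assume that structural protein pelleted from culture fluid represents non-infectious virus-like particles. Yet a mutant that builds no recognisable particles can give a strong band, probably because protein-laden membrane scraps sediment too.

Calipers on a mouse's cheek invite similar trust. Their jaws enclose muscle along with any tumour, so they can register a substantial growth where almost none exists. Each reading includes material that its label leaves out.

**Worked case**

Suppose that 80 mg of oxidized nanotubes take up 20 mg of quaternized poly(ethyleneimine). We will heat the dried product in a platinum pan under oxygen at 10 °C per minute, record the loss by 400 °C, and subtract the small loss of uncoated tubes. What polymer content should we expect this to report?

The balance responds to everything that leaves the pan. Such an indiscriminate signal overshoots whenever something besides the target contributes and the control omits it.

Polymer corresponds to the particles or tumour, and the support to the scraps or muscle. Once coated, the tubes probably burn alongside the polymer, which the uncoated control cannot reveal. Do not count on reading 20%: the answer could be 40–60%, a size known from this material and not deducible from the analogies.

Treat that loss as evidence of coating only. For composition, obtain nitrogen mass percentages by elemental analysis of washed, dried product, starting tubes and neat quaternized polymer. Calculate polymer wt% as 100 × (N_coated − N_tubes)/(N_polymer − N_tubes), and take the remainder as tubes.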